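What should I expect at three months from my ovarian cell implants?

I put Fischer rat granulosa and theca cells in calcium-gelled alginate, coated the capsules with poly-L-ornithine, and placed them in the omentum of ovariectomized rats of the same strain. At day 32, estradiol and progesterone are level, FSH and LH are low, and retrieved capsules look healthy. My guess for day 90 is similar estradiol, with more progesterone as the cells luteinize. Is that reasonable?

Estradiol may partly fall from about day 40-60 while progesterone stays flat. FSH and LH can remain low, with intact capsules, viable cells and little fibrosis, so those checks could miss it. Assay estradiol weekly through day 90. You need your own curve because labs disagree for unknown reasons, and uncoated subcutaneous calcium beads can sustain output for 12 weeks.

If only estradiol drops, suspect the gel, possibly calcification, before luteinization. Stain explants with von Kossa and compare strontium-gelled capsules with calcium ones. Strontium may prevent both deposits and decline, though evidence is thin.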